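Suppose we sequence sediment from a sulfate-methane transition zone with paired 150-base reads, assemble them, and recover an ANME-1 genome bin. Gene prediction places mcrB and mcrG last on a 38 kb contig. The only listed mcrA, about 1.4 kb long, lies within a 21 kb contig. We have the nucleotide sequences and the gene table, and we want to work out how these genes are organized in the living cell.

Work forward from a chromosome carrying mcrBGA plus a similar, truncated mcrA between XerC/XerD-type integrases. Short reads cannot always distinguish the copies, so assembly may stop inside the operon's mcrA. The gene caller skips that stump. Two loci thus yield one annotation, just as a relocated gene would.

The duplication predicts two traces, which give us the procedure. Look for integrases on both sides of the short gene, and compare six-frame translations of the DNA beyond mcrG with full-length McrA. Finding both traces supports an interrupted operon plus a second copy. Because this model rests on assembled metagenomes, check reads spanning the junctions.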